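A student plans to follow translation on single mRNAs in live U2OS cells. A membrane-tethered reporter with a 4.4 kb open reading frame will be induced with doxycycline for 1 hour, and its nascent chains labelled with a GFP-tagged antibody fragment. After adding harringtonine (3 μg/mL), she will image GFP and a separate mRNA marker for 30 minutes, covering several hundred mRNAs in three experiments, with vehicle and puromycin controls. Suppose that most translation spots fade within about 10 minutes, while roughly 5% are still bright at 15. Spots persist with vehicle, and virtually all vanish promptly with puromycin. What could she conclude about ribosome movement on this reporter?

Harringtonine traps newly initiating ribosomes at the start codon while allowing those already elongating to finish. Each spot therefore dims as completed chains leave, and it disappears when the last ribosome terminates.

The reporter has about 1,470 codons. Clearing it in about 10 minutes implies roughly 2.5 codons per second. The true rate is probably a little higher, since the drug takes time to enter, and the slope of the intensity decline would give a better estimate.

Persistence with vehicle shows that the fading is not simply photobleaching, and the mRNA marker distinguishes runoff from loss of the transcript. Could the remaining bright spots be aggregates of finished protein? Those would survive puromycin, which releases nascent chains from ribosomes. Virtually all spots vanish with that drug, so aggregates cannot account for a 5% fraction. Poor harringtonine uptake is also an unlikely explanation at this dose, and it would affect whole cells instead of scattered mRNAs among neighbors that have run off.

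A spot still bright at 15 minutes has kept much of its load well beyond the normal transit time, as expected if a halted ribosome holds up others behind it. These data do not identify the site or cause.

She can conclude that ribosomes on most reporter mRNAs elongate at roughly 2.5–3 codons per second, while about one translating mRNA in twenty carries stalled or severely slowed ribosomes.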